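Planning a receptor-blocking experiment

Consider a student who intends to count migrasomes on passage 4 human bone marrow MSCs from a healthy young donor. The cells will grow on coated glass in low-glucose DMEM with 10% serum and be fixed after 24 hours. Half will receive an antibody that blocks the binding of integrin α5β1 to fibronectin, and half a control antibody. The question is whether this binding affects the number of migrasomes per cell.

When the aim is simply to have more migrasomes per cell to image, fibronectin is not the best coating for these cells, since poly-L-lysine gives more at 24 hours. Here, however, attachment to fibronectin is the very thing being tested. Replacing the coating would take away the defined ligand surface on which the antibody's effect is to be measured, and a higher count would not make up for that. The student should coat both groups with fibronectin at 5 µg/cm², fix at 24 hours as planned, and compare blocked cells with controls.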